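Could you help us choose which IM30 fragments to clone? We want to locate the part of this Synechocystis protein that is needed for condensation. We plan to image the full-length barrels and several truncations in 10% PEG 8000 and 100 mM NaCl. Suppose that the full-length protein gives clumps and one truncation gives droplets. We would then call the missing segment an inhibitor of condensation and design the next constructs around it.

You could end up naming an inhibitory segment when the deletion simply prevents assembly. Full-length IM30 aggregates under these conditions, yet forms droplets once its barrels are taken apart. Retest it at 32 µM and pH 7.6 with 3 M urea in the final PEG and salt mixture, classifying the product by differential interference contrast microscopy after fifteen minutes. Confirm with assembly-defective IM30* without urea. Then check each truncation's size by light scattering, and choose your next constructs by comparing disassembled fragments with IM30*, all without urea.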